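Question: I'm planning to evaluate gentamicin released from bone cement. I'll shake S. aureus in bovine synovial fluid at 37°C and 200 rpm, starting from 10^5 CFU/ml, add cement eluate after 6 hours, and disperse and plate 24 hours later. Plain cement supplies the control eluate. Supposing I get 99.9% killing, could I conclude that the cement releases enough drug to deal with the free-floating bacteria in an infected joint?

Best answer: Your claim covers a population that takes several forms, while your experiment interrupts its development just once. Success against an early form leaves later ones untested, however many replicates agree.

At 6 hours, a culture like yours is likely to contain aggregates 5–30 µm across. That is a realistic target, since microscopic aggregates occur in patient aspirates. But visible clumps are also reported in prosthetic infections, and in this model they tend to arrive at around 9 hours. Your eluate would probably never face one. Whether they would survive it is unknown, but if they did, you would have oversold the cement.

You could claim killing only for the size present when the eluate went in, so let size determine when you add it. Experience is mixed across labs, and some setups clump within an hour or two. Check yours with a time course on either side of 6 hours, in the final vessel with the same isolate and fluid lot. Look over the whole sample, then measure the widest span of SYTO 9-stained aggregates by confocal microscopy. Dose one arm at 5–30 µm, before anything is visible, and a second when you can see clumps. If both fall by 99.9% from their own counts at dosing, you can say that the eluate kills both forms of your isolate, but you would still need to show that the cement sustains comparable drug levels in a joint.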